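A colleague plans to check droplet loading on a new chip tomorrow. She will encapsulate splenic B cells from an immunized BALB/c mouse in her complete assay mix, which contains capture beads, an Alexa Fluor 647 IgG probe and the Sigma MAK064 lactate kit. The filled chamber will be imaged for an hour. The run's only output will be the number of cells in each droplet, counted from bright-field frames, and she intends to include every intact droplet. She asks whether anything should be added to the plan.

The ingredients deserve a second look, because this mixture causes trouble when it is used to measure antibody secretion. With the lactate kit present, Alexa Fluor 647 fades in roughly 10–60% of droplets holding live mouse B cells, and IgG cannot be measured in those droplets. A secretion experiment would therefore need each droplet scored for loss of brightness, along with a kit-free run to supply the population's IgG figures.

Her counts, however, come entirely from bright-field frames. A cell is just as visible there whether the dye around it is bright or dim, and fluorescence plays no part in deciding which droplets she includes. Fading cannot change her result, so scoring it or filling a second chamber would add work for no gain.

She should classify each intact droplet as holding zero, one, or several cells, and divide each count by the total number examined. Those fractions will tell her whether the cell concentration suits the chip. The plan can go ahead as written.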